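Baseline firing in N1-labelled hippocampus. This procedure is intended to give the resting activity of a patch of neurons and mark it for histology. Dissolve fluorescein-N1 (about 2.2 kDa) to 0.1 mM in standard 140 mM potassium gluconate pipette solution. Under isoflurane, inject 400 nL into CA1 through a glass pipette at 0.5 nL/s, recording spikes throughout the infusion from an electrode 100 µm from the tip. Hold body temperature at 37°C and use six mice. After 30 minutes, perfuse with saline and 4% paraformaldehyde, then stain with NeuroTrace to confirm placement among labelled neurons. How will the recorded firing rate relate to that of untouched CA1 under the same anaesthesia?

The recorded rate will not represent untouched CA1. Expect a brief burst of firing as the infusion reaches the recorded cells, followed by shrinking spikes and near silence for much of the remaining infusion.

The cause is the vehicle. Potassium gluconate pipette solution mimics cytosol for whole-cell recording, but here it goes outside the cells, where potassium is normally about 3 mM. Raising that towards 140 mM collapses the gradient that sets the resting potential. Neurons first fire as they depolarise, then stop as their sodium channels inactivate. Spreading depolarisation is also likely, which would suppress activity well beyond the injection site.

The dose is ample for this. A 400 nL volume equals a sphere roughly 450 µm in radius, and it reaches further when confined to the extracellular space. The electrode, only 100 µm away, lies well inside that region within the first minute. Diffusion and glial uptake cannot keep potassium near normal so close to a source that runs for about 13 minutes.

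Could the peptide itself make neurons leaky or change their synaptic input? That is possible at 0.1 mM, but these recordings could not show it, because the vehicle alone would overwhelm normal firing. Using six mice would only reproduce the artefact, and NeuroTrace could confirm correct placement without showing that the cells were behaving normally.

Dissolve the peptide in artificial cerebrospinal fluid with about 3 mM potassium instead. Record a stable period before the injection pipette is lowered and use that as the resting rate, then infuse to mark the site. If firing during labelling is also needed, compare it with that baseline and with an infusion of artificial cerebrospinal fluid alone.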